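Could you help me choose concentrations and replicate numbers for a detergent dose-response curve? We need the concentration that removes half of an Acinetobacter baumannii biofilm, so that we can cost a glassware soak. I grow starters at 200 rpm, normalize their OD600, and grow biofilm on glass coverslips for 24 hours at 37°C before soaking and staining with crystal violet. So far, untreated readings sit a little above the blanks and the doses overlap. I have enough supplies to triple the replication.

First strengthen the untreated signal by growing your starters without shaking. Every removal percentage depends on that signal, and when it is near the blank, small errors swing the whole curve. Normalizing OD does not erase culture history, and static starters give much more biofilm on glass at 24 hours. Extra replicates would leave your measuring range just as narrow.

1. Inoculate fresh colonies into low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl). Leave them motionless at 37°C for about 24 hours, keeping vessel, volume and age constant.
2. Mix only at harvest, read OD600, and promptly dilute to 0.05 in fresh low-salt LB. The starter volume is 0.05 × final volume ÷ measured OD. Do not insert a shaken subculture, which could undo the benefit.
3. Hold 18 mm coverslips vertically in a 12-well plate, with 3 mL per well, for 24 hours at 37°C. Include uninoculated blanks.
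4. After any soak, dry the coverslips, stain with 0.04% crystal violet for 20 minutes, wash, extract with 33% acetic acid, and read at 600 nm.
5. Run this first as a pilot with at least three independent static starters and three shaken ones of equal age, because the size of the benefit is uncertain. Divide the blank-corrected static signal by the blank-corrected shaken signal to get your gain. Include a water soak, since heavier biofilm need not withstand rinsing.
6. Choose replicate numbers from the scatter among static cultures, which should be small relative to a halving of the signal. Then test a broad twofold detergent series using static starters throughout.
7. Calculate percent removal as 100 × (1 − treated ÷ water control), using blank-corrected readings. Fit the curve and read off the concentration at 50% removal.

Report the starter conditions with your estimate. It describes removal of stained biomass from glass and does not establish killing.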